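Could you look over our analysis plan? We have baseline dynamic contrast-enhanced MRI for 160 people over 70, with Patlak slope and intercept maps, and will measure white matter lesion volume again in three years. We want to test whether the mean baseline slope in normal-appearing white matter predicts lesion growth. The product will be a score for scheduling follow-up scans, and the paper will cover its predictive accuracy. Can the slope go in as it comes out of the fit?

Yes. Trouble arises when a steeper slope is read as more permeable vessels. In older brains, slope often rises with plasma volume, although labs' results differ, so check that in your maps. The slope includes vessel surface, and adjusting for plasma volume cannot isolate permeability, because volume is not surface.

Your score, however, only has to forecast growth. The slope is a valid candidate whether its information comes from permeability, surface or both. Describe it as leakage per tissue volume, enter it unadjusted, and validate the prediction as usual.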